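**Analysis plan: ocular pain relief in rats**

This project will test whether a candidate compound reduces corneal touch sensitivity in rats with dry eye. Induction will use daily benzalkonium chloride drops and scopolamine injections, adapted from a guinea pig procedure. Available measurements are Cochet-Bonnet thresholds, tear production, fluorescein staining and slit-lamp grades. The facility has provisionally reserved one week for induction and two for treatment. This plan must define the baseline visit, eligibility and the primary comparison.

The detail that matters is repeated benzalkonium chloride exposure ahead of a baseline at only one week. In guinea pigs receiving 0.2% with scopolamine, corneas are damaged and nearly insensible around day 10, yet hypersensitive by day 21 under the same dosing. If rats behave similarly, the reserved dates would place treatment across that reversal. The guinea pig evidence is thin and does not establish the timing in rats, so a pilot will set our calendar.

1. **Pilot.** We will measure rats before induction, then follow induced animals and saline controls for at least three weeks without interrupting dosing. Slit-lamp findings, tears and sensitivity will be recorded about twice weekly.
2. **Welfare.** Veterinary checks and humane endpoints will be agreed in advance. Early unresponsiveness alone will not be classed as model failure or permanent nerve loss, but worsening ulcers will prompt intervention.
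3. **Measurement.** Spontaneous blinking and eyelid opening will be scored before anything touches the eye. The threshold will be the first length giving two blinks in three touches, descending from 60 mm by 5 mm. The pilot must also show that normal rats score far enough below 60 mm for an increase to be detectable.
4. **Baseline.** We will plot thresholds alongside injury grades and select a visit at which edema and ulcers have largely resolved, dry eye persists and sensitivity is above control levels. The booking will be extended to allow at least 21 induction days.
5. **Eligibility.** Each rat in the main experiment must meet those conditions before randomization. Others will have a welfare review and a later test.
6. **Treatment.** Compound or vehicle will be given for fourteen days, alongside both inducing agents.
7. **Primary comparison.** We will average the two eyes of each rat and compare final thresholds between concurrent groups, adjusting for baseline and reporting readings at the ceiling.
8. **Interpretation.** We will conclude analgesia only if vehicle rats remain hypersensitive and treated rats approach normal without further corneal damage.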